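How can adding more detector make a test strip fainter? In strips that use one antibody both to label and to capture a target, the gold-tagged copy meets the target first. It probably fills the sites that the capture line needs, so labelled target flows past. More generally, when two components need the same limited attachment points, whichever claims them more readily can make the other look defective.

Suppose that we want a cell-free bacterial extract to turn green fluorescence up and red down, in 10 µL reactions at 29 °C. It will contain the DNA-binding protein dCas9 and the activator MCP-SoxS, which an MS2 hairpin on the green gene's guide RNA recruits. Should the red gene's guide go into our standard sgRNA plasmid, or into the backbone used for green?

Here dCas9 corresponds to the strip's binding sites, the standard guide to the gold detector, and the hairpin guide to the capture antibody. In living E. coli, a plain guide appears to win this contest, and can remove much of the activation even with no gene to target. If extracts behave likewise, green will be dim and a sound activator may be discarded. That needs testing, particularly as reports from cells are mixed.

Strips are improved by using less detector, but guides can be made more evenly matched. Choose the second option, giving both the same MS2 scaffold. Aim one about 81 bases upstream of green's transcription start, and the other downstream of red's promoter, where in cells it represses despite recruiting SoxS. Supply enough MCP-SoxS for both. Confirm that red falls, and check that substituting a targetless guide leaves green as bright as with the activator alone.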